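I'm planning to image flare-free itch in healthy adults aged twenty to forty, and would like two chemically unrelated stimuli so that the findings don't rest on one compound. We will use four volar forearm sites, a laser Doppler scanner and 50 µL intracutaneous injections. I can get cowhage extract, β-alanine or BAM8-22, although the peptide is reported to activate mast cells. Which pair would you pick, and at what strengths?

Before ranking them by pharmacology, ask whether each is known to behave as you want when given your way. Selectivity belongs to a substance together with its dose and route. Change the route, and cells that were formerly out of reach may join in.

It would be natural to drop the peptide and keep cowhage, but cowhage's good name comes from spicules. These give around 1 cm² of vasodilation, whereas injected extract gives around 14 cm², with more pain. Injection probably reaches deeper mechano-insensitive C-fibres, and recruiting only some seems sufficient. One of your two stimuli would flare widely, and you might conclude that flare-free itch was a peculiarity of the other.

Use cowhage only as spicules, and make your injected pair β-alanine and BAM8-22. The peptide can release histamine, but at low concentration it produces itch with no more than a small local erythema. Prepare it at 0.04 mg/mL and β-alanine at 8.9 mg/mL, in synthetic interstitial fluid at pH 7.4. Don't copy spicule-loading recipes, which are 100 and 10 times stronger, respectively. Give vehicle and histamine at the remaining sites, leave at least 10 minutes between injections, and pilot the set with scans at baseline, 1.5 and 3.5 minutes.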